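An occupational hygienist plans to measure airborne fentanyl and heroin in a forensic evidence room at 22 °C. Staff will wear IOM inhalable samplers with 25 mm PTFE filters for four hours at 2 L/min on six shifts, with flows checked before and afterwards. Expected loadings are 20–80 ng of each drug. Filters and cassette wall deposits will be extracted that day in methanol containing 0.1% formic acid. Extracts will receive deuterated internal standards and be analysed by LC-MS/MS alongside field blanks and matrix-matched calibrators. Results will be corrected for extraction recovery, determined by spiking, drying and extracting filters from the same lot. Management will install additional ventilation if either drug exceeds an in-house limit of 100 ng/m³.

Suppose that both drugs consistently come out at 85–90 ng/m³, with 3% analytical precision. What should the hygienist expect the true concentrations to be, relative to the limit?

Four hours at 2 L/min draws 480 litres of air, so a result of 85–90 ng/m³ represents about 41–43 ng of drug, while the limit corresponds to 48 ng. An unnoticed loss of just 10–15%, or five to seven nanograms, would erase the margin. The 3% precision offers no protection against this, because a loss that happens on every shift can give very consistent results.

Several possible errors are already covered. Flow checks constrain the air volume, field blanks reveal contamination, and deuterated standards with matched calibrators handle ion suppression. Wall deposits are included, same-day extraction limits storage losses, and the recovery correction accounts for drug that the solvent leaves on the filter. PTFE should also capture the particles efficiently.

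Now compare the history of a recovery filter with that of a real sample. The first is spiked, dried and extracted. The second holds its deposit in moving air for up to four hours. Anything that evaporates or decomposes during sampling is missing from the correction, and standards added to the extract arrive too late to track it.

It is tempting to dismiss evaporation because both drugs are solids at 22 °C, but the amounts are tiny. For molecules of this size, a vapour pressure of only a millionth of a pascal corresponds to roughly 140 ng/m³ at saturation. Even very slight volatility could therefore strip a few nanograms, and PTFE does little to retain vapour. This risk applies mainly to the free bases, since salts are much less volatile, but an evidence room may hold either form. Heroin can also hydrolyse to 6-acetylmorphine in the presence of moisture, which would lower its result further.

The hygienist should therefore expect the true concentrations to be higher than reported, and quite possibly above the limit. The direction of any sampling loss is clear, but its size is uncertain and could be small for dry salts, so exceedance is not proven. Before ventilation is ruled out, filters spiked with about 40 ng of each drug, in the forms handled, should have clean air at room humidity drawn through them for four hours at 2 L/min and be compared with spiked filters given no airflow.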